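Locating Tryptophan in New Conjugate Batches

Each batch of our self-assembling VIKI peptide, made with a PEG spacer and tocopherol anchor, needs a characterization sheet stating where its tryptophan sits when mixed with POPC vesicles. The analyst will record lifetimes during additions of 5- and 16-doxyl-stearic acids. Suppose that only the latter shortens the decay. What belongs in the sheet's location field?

In POPC, these conjugates show 16-doxyl-only quenching while their tryptophan remains at least partly water-exposed.

1. Omit depth, because this pattern does not establish burial.
2. Fit I0/I = 1 + Ksv[acrylamide] with and without vesicles, because acrylamide mainly reaches exposed residues.
3. Compare emission centers of mass, because nonpolar surroundings usually shift them blue.
4. Confirm binding through a falling di-8-ANEPPS excitation ratio (455/525 nm, emission 670 nm), because unbound peptide also looks exposed.
5. Expect a mostly retained Ksv and a red shift, and on seeing both enter "at least partly exposed."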